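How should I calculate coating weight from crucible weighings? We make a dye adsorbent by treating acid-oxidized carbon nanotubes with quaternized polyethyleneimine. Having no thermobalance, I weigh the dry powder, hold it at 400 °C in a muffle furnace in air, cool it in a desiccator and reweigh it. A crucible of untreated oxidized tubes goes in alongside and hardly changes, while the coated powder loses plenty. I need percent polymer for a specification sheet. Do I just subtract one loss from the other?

Send out unheated powder for CHN elemental analysis and calculate the coating from its nitrogen. Your subtraction assumes that coated tubes survive the furnace as well as uncoated ones. With this kind of polymer, the tubes can apparently burn together with the coating, and a balance cannot tell whose mass has gone. A furnace shares this weakness with a thermobalance, and the answer could be two or three times too high. Adding a crucible of pure polymer won't help, because the effect needs both materials in contact.

1. Wash the product free of loose polymer and any nitrogen-bearing solvent or reagent, and dry it thoroughly.
2. Submit replicate portions of the product, the oxidized tubes it was made from and the dry polymer. Send the actual quaternized material with the same counterion, since ordinary polyethyleneimine has a different nitrogen content.
3. Confirm that the product's nitrogen exceeds that of the tubes by much more than the replicates differ.
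4. Using nitrogen mass percentages, calculate percent polymer as 100 × (N_product − N_tubes)/(N_polymer − N_tubes).
5. Subtract that from 100 to get percent nanotubes.
6. Compare with your crucibles. A loss far greater than the polymer content plus the tubes' small blank contribution points to tubes burning early.
7. For a separate check, assay the polymer left in the reaction liquid and washings, and deduct it from what you added.

The calculation assumes that the attached polymer keeps the composition of the neat material. It becomes imprecise if your tubes are already rich in nitrogen, and it won't work if you switch to a coating without any.

Early burning has been inferred from a narrow range of materials, so let steps 6 and 7 tell you whether yours is affected, and don't simply divide by two. Until then, list only "loss on heating at 400 °C" on the sheet.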